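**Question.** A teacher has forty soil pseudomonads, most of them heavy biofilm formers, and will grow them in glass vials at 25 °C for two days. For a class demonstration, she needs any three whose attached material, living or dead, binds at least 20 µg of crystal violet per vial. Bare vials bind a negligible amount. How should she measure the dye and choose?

**Model answer.** Crystal violet stains matrix and dead cells too, but that is harmless here, since any attached material counts.

Extracting a signal from unlike samples raises another issue, because each may surrender a different share. In worm extracts, for example, a clearing spin can remove more of a protein from one genotype and mimic a shortage. Likewise, ethanol can leave unequal amounts of dye in biofilms, so comparisons require a second elution with 10% acetic acid.

That may well happen here, but she needs only three isolates above a minimum. Retention lowers readings, so any isolate that passes truly qualifies, and overlooking another costs nothing.

She should use the ordinary single elution. After staining and washing, she shakes each vial with 5 mL of ethanol for an hour, reads at 570 nm against standards in ethanol, and takes any three that reach 20 µg.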